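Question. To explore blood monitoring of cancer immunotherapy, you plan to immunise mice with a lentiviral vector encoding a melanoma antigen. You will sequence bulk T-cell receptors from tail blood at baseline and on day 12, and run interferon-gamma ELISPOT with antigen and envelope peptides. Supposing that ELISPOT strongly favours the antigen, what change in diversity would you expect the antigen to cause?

Model answer. The baseline lacks everything in the injection, whereas the question concerns one component. Delivering something often has consequences of its own, and such a comparison assigns them all to the payload. In gene editing, for example, merely directing a DNA-nicking enzyme to a reporter gene can lower its protein, by an unknown mechanism, so that protein loss exaggerates editing.

Here the delivery brings particle proteins and residues from producer cells, which may expand T-cell clones too. Diversity registers every expansion, while ELISPOT counts only cells making one cytokine against the peptides offered. The fall from baseline is therefore liable to overstate the antitumour response, and could make an ineffective construct look active.

Expect a large fall, but no share of it can yet be assigned to the antigen. Empty vector can lower diversity about as much as vaccine, roughly tenfold, despite a nearly silent envelope ELISPOT. That size rests on thin evidence, and its cause is uncertain.

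I would sequence an empty-vector group matched for production, dose, route and schedule, equalise read depth, and compare each animal's log10(after/before) diversity between groups. Since those drops may well be similar, I would also compare V/J segment usage and the summed frequency of clones above 1%, where an antigen effect may show more clearly.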